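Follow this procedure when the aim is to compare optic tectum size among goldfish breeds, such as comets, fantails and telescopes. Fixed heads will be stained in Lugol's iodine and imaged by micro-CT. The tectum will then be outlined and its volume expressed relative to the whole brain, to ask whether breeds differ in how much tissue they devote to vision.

Most people would stain the heads intact, but lenses take up iodine avidly and can cause artefacts, judging by informal experience with goldfish and bamboo sharks. Any distortion reaching the tectum could bias your comparison.

1. If the eyes matter or a fish is irreplaceable, scan a stained spare before and immediately after lens removal, with settings fixed. An unchanged tectum means the eyes can stay intact.
2. Otherwise, extract both lenses before staining, leaving the eye cups, because this cheaply gives usable scans.
3. Inspect slices near the orbits, and compare breeds using only outlines free of streaks and distorted grey values.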